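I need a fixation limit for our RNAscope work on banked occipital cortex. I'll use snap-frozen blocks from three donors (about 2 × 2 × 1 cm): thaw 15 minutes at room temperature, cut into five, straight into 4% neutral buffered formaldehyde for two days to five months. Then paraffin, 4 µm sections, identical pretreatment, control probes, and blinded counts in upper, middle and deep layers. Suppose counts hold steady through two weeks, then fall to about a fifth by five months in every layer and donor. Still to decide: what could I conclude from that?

If my limit later proved wrong, what would the controls have missed? I'd look first at freezing and thawing, because every piece shares that history. Ice damage and a brief thaw could worsen morphology and lower starting counts. But to create this curve, that damage would have to stay hidden for two weeks, then remove four-fifths of the signal in every layer and donor. That seems unlikely, since fixation soon stops nuclease activity, while continuing formaldehyde modification readily explains a late decline. Freezing mainly limits how precisely I can transfer the numbers to tissue fixed fresh.

I could also go wrong by calling the loss RNA destruction. With identical pretreatment, increasingly crosslinked RNA may simply become inaccessible, and control probes would fall either way. That is quite plausible, but it changes the explanation without changing the limit for this protocol.

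I'd conclude that prolonged fixation reduces detectable signal by about 80% at five months, and that two days to two weeks is a supported window for these banked blocks, probes and pretreatment. I'd set two weeks as the working maximum, recognising that the decline begins somewhere between then and the next time point. Longer-fixed tissue would need separately validated retrieval before I compared its counts.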